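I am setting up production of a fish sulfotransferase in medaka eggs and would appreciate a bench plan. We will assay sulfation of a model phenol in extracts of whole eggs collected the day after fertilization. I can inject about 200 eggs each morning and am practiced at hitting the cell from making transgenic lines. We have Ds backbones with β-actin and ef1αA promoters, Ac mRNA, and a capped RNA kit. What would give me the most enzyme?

An extract of whole eggs contains the protein made anywhere in them, including outside the embryo. You learned to hit the cell because material moves poorly from medaka yolk into the embryo, but here that habit can cost about 70% of the available activity.

Your best choice is ef1αA plasmid delivered into yolk, which should give around 3.5 times the cytoplasmic yield. The promoter is essential to this. Your two backbones and capped mRNA perform similarly in the cell, yet in yolk β-actin slips and mRNA improves only slightly.

1. Clone the sulfotransferase into the ef1αA Ds backbone. Add a luciferase-EGFP fusion for tracking if the enzyme tolerates it.
2. Prepare 10 ng/µL plasmid with 100 ng/µL Ac mRNA. Dropping to 1 ng/µL plasmid reduces expression, and going to 20 ng/µL only kills more eggs. Keep the Ac, since the effect of leaving it out is unknown.
3. Set one-cell eggs in wells in any orientation, place the tip within the yolk, and expel 2–4 nL.
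4. Aim for 250 eggs to obtain your usual number of survivors. Expect to lose about a third, which still leaves you roughly threefold ahead per egg injected.
5. Hold them at 28°C and collect at one day, before activity declines. With the fusion, nearly all survivors should glow, mainly in the yolk.
6. Homogenize the glowing eggs with their yolk, beginning at 40 per 50 µL of buffer. Spin, then assay the supernatant beside extract from uninjected eggs.

The size of the gain rests on sparse evidence, so try your candidate constructs at both sites before scaling up. Judge them by sulfation activity, because most eggs fluoresce even under low-yield conditions. If eggs run short, compare activity per positive egg × survival fraction × positive fraction. Continue injecting the cytoplasm for your transgenic lines.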